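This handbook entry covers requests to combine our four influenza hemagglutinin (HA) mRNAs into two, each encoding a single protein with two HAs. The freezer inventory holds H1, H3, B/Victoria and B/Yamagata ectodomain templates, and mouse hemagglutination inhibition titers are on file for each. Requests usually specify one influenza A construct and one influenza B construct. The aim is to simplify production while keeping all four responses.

1. Split the B HAs between the chains, placing each directly after its signal peptide. Pairing them forces one downstream, where its antibody response can fall sharply.
2. Follow each with an A HA, because these tolerate downstream positions. Append any extra antigen at the C-terminus so that B stays first.
3. Connect antigens with foldons flanked by glycine-rich linkers. These support trimerization but cannot be trusted to rescue a misplaced B HA.
4. Compare all four titers against separately encoded HAs, because evidence for this order is limited and neighboring antigens can suffer too.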